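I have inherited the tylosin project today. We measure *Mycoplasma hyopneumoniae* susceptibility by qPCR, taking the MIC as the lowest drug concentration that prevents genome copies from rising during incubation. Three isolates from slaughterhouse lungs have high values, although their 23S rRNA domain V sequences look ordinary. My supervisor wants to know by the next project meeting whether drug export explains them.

I need paired MICs with and without reserpine, and the dose matters most. Copying 20 µg/mL from other mycoplasmas would be a mistake, since that much suppresses *M. hyopneumoniae* unaided. Counting genomes offers no protection. Fewer divisions mean fewer copies, whichever compound is responsible.

I will plan around 5 µg/mL, which can leave multiplication intact while dropping some macrolide MICs by a factor of several hundred. Support for that figure comes from a single laboratory lineage, so these lung isolates need checking.

I will seed about 10⁶ CFU/mL into tylosin-free broth with 0, 5, 10 and 20 µg/mL reserpine, keeping DMSO constant. The highest dose that turns color alongside the control becomes my candidate. If even 5 lags, I go lower. Colony counts every 24 hours through 96 hours must then overlap the control's, which also guards against counting DNA from dead cells.

Finally, I will divide the tylosin-only MIC by the combination MIC. A repeatable ratio of four or more supports efflux, although an unchanged MIC cannot exclude it.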